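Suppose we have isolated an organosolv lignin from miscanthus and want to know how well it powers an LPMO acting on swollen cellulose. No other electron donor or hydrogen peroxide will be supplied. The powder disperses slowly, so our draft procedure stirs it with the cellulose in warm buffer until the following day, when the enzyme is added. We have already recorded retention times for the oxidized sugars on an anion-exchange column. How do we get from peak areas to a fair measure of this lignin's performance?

Add the enzyme in the same session in which you first wet the lignin and mix it with cellulose. The reason follows from how the signal arises.

Write the measured area as A = B + kP, where B is background, P is oxidized sugar made by the enzyme and k is the detector response. An identically handled no-enzyme blank estimates B.

Making P requires electrons, apparently relayed by small soluble phenolics. One might predict that soaking builds these up and raises P. In practice, a warm day with cellulose can lower P even in an unseparated mixture. Whether the lignin or the cellulose changes is unknown.

So write P = fP₀, where P₀ is the yield on fresh assembly and f is the effect of waiting. Then A − B = kfP₀. Blank subtraction leaves f in place, making a good lignin that waited look like a poor one. Fresh assembly sets f to one by definition, which gives the procedure.

1. Keep the weighed powder dry, and delay the whole setup if anything is unready. Do not wash it, as the solid seems slow to replace lost mediators.

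2. Mix 10 mg/mL lignin, 2% w/v phosphoric acid swollen cellulose and 25 mg enzyme per gram of cellulose in pH 5 buffer, with the same brief wetting time for every tube.

3. Shake the complete suspension at 50 °C for 24 hours, adjusting for your enzyme.

4. Compare oxidized peaks with no-enzyme and no-donor blanks and a 1 mM ascorbate reference. Expect more product and some additional peaks with ascorbate.

5. Before allowing any hold, estimate f = (A − B)held / (A − B)fresh from replicates with equal enzyme exposure. Require a value around one or higher.

You cannot borrow f from elsewhere. The evidence is slight and results conflict between labs, so use the last step to check your own system.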